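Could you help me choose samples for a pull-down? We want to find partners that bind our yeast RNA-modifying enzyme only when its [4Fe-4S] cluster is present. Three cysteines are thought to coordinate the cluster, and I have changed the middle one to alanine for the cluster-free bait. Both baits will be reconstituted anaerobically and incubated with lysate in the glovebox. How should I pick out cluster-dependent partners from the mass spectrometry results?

Validate the negative bait first. Reconstitution can load a single-cysteine variant almost like wild type, so cluster-dependent partners could bind both baits and be discarded. This varies between proteins, so test yours.

Make the doubles and the triple, and compare every bait's A410/A280 with wild type, both freshly purified with equal air exposure and after identical reconstitution and desalting. Look for progressive loss as cysteines are removed. Use the triple if it stays folded and lacks a cluster after reconstitution, then rank candidate partners by enrichment on wild type over that bait.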